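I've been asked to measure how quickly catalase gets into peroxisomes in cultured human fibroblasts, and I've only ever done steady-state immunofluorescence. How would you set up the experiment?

I'd use a fluorescent pulse-chase with HaloTag on catalase's N terminus, leaving its C-terminal targeting signal free.

1. Express it at low levels, ideally by lentivirus, with a peroxisomal membrane marker.
2. Block existing protein with nonfluorescent Halo ligand, wash, and allow an hour of new synthesis.
3. Label for 15 minutes with fluorescent ligand, then chase with blocker.
4. Fix at 0, 0.5, 1, 2, 4, 8 and 24 hours, since catalase imports slowly.
5. Plot the peroxisomal fraction of signal in about 30 cells per point, across three experiments, and estimate the half-time.

Include Halo-SKL as a fast control and catalase lacking its signal as a negative. Match passage numbers, because import declines as fibroblasts age. For endogenous catalase, use radioactive methionine pulse-chase, digitonin fractionation and immunoprecipitation.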